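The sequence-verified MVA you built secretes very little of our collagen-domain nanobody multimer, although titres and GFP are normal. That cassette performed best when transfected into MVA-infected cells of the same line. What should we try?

I'd suspect the collagen domain. Collagen-containing SP-D fusions can win an infection/transfection screen yet express poorly from a vaccinia genome, even in the same cells. The cause is unknown, and whether this extends to MVA and your fusion needs testing.

Start a collagen-free virus now, even if that design ranked lower, since other collagen variants may fail too. For SP-D, keep the N-terminal peptide and coiled coil for oligomerisation, with a flexible linker before the nanobody. Choose by activity per ml from recombinant infections at matched MOI and harvest time.

Also check that the working stock still carries an intact cassette, especially if the sequencing was done on an earlier passage. Collagen repeats and repeated nanobody sequences can recombine, and non-expressing variants can take over while titre and GFP stay normal.

PCR across the insert from the working stock, with the plasmid alongside, and sequence the product to catch frameshifts. Immunostaining plaques for the product will show what fraction of the green ones express it. If many are negative, re-isolate positive plaques from the earliest stock and keep passages few. Repeated loss calls for codon-diversified repeats or a weaker promoter.

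In parallel, infect at an MOI of about 5 beside a repeat of the infection/transfection, using the same medium. Blot equivalent fractions of cells and supernatant at 24 and 48 hours, reduced and non-reduced.

If protein accumulates in the cells, expression from the virus may be outrunning collagen hydroxylation and folding. Add fresh ascorbate at 50 µg/ml daily, starting the day before infection, and try 32 to 34 °C after adsorption. If that isn't enough, move to a moderate promoter with good early activity, such as mH5.

If there's little protein in either fraction, collagen remains a suspect, as does transcription from the genome. Transfected plasmid mainly reports intermediate and late expression, often from many copies, so it can flatter a cassette. Check the coding region for vaccinia early termination signals, which the pilot would have missed, and remove any with silent changes. Also check for neighbouring promoters reading into the insert in the opposite direction.

Meanwhile, scaling up the infection/transfection is your quickest source of protein.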